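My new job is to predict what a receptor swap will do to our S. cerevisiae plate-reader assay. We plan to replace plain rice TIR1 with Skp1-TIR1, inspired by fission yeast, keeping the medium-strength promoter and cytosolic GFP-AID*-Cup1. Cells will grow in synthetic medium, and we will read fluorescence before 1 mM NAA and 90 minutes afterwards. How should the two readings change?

I notice that the case for this swap combines a plausible mechanism with another organism's experience. Neither guarantees the same effect in our cells. Easier ligase assembly would suggest two lower readings, and if I promised that, we might discard correct clones for being too bright.

In budding yeast I should expect both readings to rise. The fusion spares the roughly 30% of signal that plain TIR1 removes without auxin, but it also degrades more slowly after induction. I know of no established explanation. Cytosolic reporter is virtually gone by two hours with plain TIR1, while a few percent survives at three with the fusion.

I will recommend keeping plain TIR1 if speed is the aim. If we want the higher baseline, I will use the fusion and extend readings to at least three hours, with an NAA-treated, receptor-free control alongside.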